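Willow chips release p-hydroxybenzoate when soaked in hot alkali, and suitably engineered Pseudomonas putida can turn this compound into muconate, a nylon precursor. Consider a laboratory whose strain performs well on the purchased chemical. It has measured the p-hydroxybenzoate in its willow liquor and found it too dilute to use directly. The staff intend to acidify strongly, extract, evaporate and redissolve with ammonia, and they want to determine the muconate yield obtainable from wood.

Extract the liquor near pH 5.5, return the substrate to plain water, and evaluate the feed by its ratio of cations to substrate. Use two equal volumes of ethyl acetate, then wash the combined solvent with successive small portions of water, assaying each until little substrate emerges. Concentrate these washes, neutralize with ammonium hydroxide, and divide the moles of ammonium by the moles of p-hydroxybenzoate. A clean feed gives about one. A much higher value calls for repurification or dilution.

An oil obtained at pH 2 can give about four, apparently because other wood acids are extracted and also consume base. The resulting inhibition can outweigh any benefit from additional aromatics, so performance on the purchased chemical is a poor forecast.

To set the loading, multiply the ratio by the intended substrate concentration and add the ammonium expected from pH control. Compare the sum with the strain's own tolerance, found by adding graded amounts of ammonium salt to cultures on pure substrate. Support for this workup is limited, and organic inhibitors may contribute too, so verify both recovery and conversion on a small willow batch.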